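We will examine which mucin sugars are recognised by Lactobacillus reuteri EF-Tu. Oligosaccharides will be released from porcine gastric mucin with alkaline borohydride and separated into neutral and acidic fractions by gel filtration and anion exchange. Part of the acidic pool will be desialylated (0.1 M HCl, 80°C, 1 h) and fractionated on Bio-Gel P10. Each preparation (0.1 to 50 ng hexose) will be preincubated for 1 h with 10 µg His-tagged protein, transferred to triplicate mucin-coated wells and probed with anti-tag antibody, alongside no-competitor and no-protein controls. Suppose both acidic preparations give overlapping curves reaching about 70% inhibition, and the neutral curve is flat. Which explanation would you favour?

Mucin oligosaccharides are acidic mainly because they carry sialic acid or sulfate, so your interpretation depends on what the acid treatment removed. If it had failed, the curves would overlap even for a protein that recognises sialic acid, and both controls would look fine. However, overlap would require most of the sialic acid to survive, and 0.1 M HCl at 80°C for an hour normally removes nearly all of it while sparing most sulfate esters. Even 90% removal would shift a sialic-acid-dependent curve about tenfold, so this is unlikely.

Your controls would also miss salt carried over from anion exchange, which could inhibit binding in the acidic fraction alone. But the desialylated material goes through a further gel filtration, and residual salt is unlikely to give the same potency per unit hexose after such different handling.

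The amounts deserve a little more attention. Ten micrograms of EF-Tu is roughly 220 pmol, while 50 ng of hexose is about 280 pmol, or perhaps 100 to 200 pmol of chains. Reaching 70% inhibition therefore implies fairly tight binding, and probably that only part of the recombinant protein is competent to bind. That is plausible, and it cautions against deriving an affinity from these curves, but the same protein is used throughout, so the comparison between fractions holds.

I would favour recognition of sulfated oligosaccharides, with sialic acid contributing little or nothing. The activity follows the acidic fraction, survives desialylation and is absent from neutral chains over this dose range. The remaining 30% could simply reflect limited competitor or stronger attachment to multivalent mucin. These curves don't distinguish a particular sulfated structure from a broader preference for sulfate groups. To confirm the assignment directly, desulfate the desialylated pool, which should remove most of its inhibition.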